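ChEC-seq is meant to locate a protein on DNA by fusing it to a cutting enzyme. In yeast, its signal is often divided by that of the free enzyme. A mutation can raise the free enzyme's abundance and cutting, so unchanged binding appears weakened.

Collagen stretch is calculated from the starting value of a repeat spacing seen with X-rays. Glycation with methylglyoxal contracts that spacing, so fibrils seem to extend further while reaching the same endpoint. In each case, the intervention alters the benchmark used to judge it.

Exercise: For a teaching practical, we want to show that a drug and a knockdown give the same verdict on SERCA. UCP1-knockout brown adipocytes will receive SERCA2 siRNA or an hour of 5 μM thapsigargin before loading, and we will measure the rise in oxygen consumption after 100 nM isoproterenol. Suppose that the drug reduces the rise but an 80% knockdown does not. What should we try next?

Solution: The rise is counted from a point already exposed to the intervention, so it can shrink through movement at either end. Resting respiration matches the free enzyme and the initial spacing, and the peak matches the fusion signal and the final spacing. Thapsigargin can raise the resting rate of these cells without affecting the peak. The drug would then appear to inhibit, and we might wrongly discard a sound knockdown.

Before seeking stronger silencing, repeat the drug arm with both additions made inside the analyser. Record untreated respiration, inject thapsigargin or vehicle, read every six minutes for an hour, and stimulate. As with collagen, inspect the absolute start and finish. Then compare peak minus pre-drug baseline between groups, since only a fall in that quantity supports dependence. In these cells, expect little or none, in agreement with the knockdown.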